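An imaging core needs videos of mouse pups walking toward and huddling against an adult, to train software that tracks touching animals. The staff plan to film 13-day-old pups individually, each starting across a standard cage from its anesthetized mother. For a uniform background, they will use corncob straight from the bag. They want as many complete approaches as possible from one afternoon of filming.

Pups this young approach more readily when the floor smells familiar.

**What could spoil the footage?** On unused corncob, most pups may freeze, even with their mother nearby.

**What should the staff lay down?** For each pup, they should evenly spread a new mixture of 100 cc of clean corncob and 30 cc of soiled bedding from its own cage.

**How will they know it suits their mice?** Support for the ratio is thin, so they should confirm that most pups from a few litters arrive, revisiting the bedding if they freeze.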